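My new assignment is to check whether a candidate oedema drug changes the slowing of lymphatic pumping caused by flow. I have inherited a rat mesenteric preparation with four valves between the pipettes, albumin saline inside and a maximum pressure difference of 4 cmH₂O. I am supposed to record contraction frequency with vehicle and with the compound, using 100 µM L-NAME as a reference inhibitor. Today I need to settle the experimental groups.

Four-valve rat mesenteric segments usually keep their rhythm at these gradients, probably for lack of shear, so an active drug could look inert. I will use two-valve segments, which mostly slow without help. Should I need long vessels, 1 mM L-arginine in the lumen usually produces inhibition, which I must describe as enhanced.

My L-NAME reference has to be a separate, arginine-free group of two-valve vessels, since the supplement competes with the blocker and often defeats it. This rests on limited evidence, so I will confirm a vehicle response before using any compound.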